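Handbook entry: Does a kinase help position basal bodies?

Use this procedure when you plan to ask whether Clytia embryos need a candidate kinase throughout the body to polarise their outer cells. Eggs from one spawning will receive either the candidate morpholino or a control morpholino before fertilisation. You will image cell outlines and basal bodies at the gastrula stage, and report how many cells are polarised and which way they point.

Basal bodies normally lie on the oral side of each cell, so a vector from basal body to apical centroid points aborally. In grafting experiments, these vectors can mislead, because a protruding graft can become an aboral pole without any candidate knockdown. Injected eggs contain no graft, so a direct comparison with control-injected embryos is appropriate here.

1. Match the injection volume, morpholino concentration and culture conditions between groups. This keeps handling effects from being attributed to the kinase.

2. Record survival and developmental stage, then fix and stain both groups together. A general delay could otherwise be mistaken for a polarity defect.

3. Image equivalent regions in every intact embryo, under coded labels. Retain oddly shaped embryos, because their shape may be part of the phenotype.

4. Calculate Δx and Δy as the apical centroid's coordinates minus the basal body's. Keep this order, since swapping it turns every vector through 180 degrees.

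5. Calculate the offset as √(Δx² + Δy²), and class values under 1 µm as unpolarised. Such small offsets give unreliable directions, but their frequency is a result worth reporting.

6. For the remaining cells, calculate atan2(Δy, Δx). Express the angles relative to the aboral direction wherever the body axis is identifiable, so that mounting orientation does not affect the comparison.

7. Find each embryo's mean sine, S, and mean cosine, C. Report atan2(S, C) for direction and √(S² + C²) for alignment. Arithmetic means fail because angles wrap around.

8. Compare treatments with embryos as replicates, since cells in one embryo are not independent. Repeat with further spawnings and confirm specificity by rescue or a second morpholino, as for any knockdown.

Interpret a reproducible, specific loss of polarity relative to the injected controls as evidence that the embryo needs the kinase.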